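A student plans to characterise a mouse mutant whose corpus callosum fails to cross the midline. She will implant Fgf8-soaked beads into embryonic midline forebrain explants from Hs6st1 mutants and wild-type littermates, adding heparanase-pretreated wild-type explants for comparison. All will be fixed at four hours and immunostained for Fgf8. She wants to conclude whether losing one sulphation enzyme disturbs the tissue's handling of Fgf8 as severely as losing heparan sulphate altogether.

**1. What is wrong with masking the beads and comparing four-hour gradients, as is customary?**

It assumes equal sources. In heparanase-treated forebrain, bead signal roughly halves by four hours, and the gradient goes from above control at one hour to barely detectable. Wild-type and Hs6st1 mutant explants show no detectable depletion. Her severity ranking would therefore mix tissue and source effects.

**2. Why do those beads run down, and must she find out?**

Faster release or reduced stability is the probable reason, though neither is confirmed. Her decision doesn't depend on the answer, because unequal sources confound the comparison however they arise.

**3. How should she proceed?**

She should fix separate explants at one, two and four hours, processing groups in parallel. With sections stained together and imaged at one unsaturated exposure, she measures a thin band at each bead's outer edge and subtracts background. Where groups differ beyond the scatter between explants, she reports depletion and says source and tissue effects are inseparable. She ranks the mutant against heparanase only at times when their beads match.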